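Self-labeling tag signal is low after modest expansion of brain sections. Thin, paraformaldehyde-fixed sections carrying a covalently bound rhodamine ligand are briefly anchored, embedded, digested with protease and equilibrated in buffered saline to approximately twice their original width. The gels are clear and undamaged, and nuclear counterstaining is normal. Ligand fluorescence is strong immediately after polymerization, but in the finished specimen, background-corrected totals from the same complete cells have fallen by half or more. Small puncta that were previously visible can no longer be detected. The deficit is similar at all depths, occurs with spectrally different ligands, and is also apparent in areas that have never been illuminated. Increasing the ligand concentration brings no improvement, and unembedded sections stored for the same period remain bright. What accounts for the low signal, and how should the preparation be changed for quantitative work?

The protease is most likely cutting the dye loose. Each ligand is attached to one residue of the tag, so it washes out unless its peptide fragment is also anchored. Dilution cannot explain lower whole-cell totals, and your controls argue against bleaching, poor labeling and polymerization damage.

1. Skip softening at twofold, since hot SDS also risks signal. Anchor for one hour in 0.033 mg/mL fresh Acryloyl-X.

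2. Soak for 30 minutes on ice in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.02% bisacrylamide, 0.002% 4-hydroxy-TEMPO and 0.2% each of TEMED and APS. Polymerize for one hour at 37°C, then give three one-hour washes in pure water.

3. Compare digested and undigested sibling gels, measuring whole-cell totals, small puncta and distortion. Loss confined to protease confirms the cause.

Results in water vary between labs and recipes, so check for cracks. If softening is needed, anchor overnight at 0.1 mg/mL and try 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 8, for two hours at 70°C, then warm PBS washes. Failing that, use tenfold less protease. Measure retention either way.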